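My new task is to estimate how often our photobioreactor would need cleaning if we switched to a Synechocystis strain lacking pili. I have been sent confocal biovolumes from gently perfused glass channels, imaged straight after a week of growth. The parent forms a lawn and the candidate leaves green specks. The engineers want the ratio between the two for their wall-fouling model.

These numbers come from adding up everything fluorescent near the glass, including cells that merely sank there. That could make a barely adherent strain look like a moderate fouler and distort the cleaning schedule. I cannot tell by how much without a rerun. I will increase flow through spare parent channels until loose cells clear and biomass steadies with the lawn intact, then flush all channels at that rate for equal times. After comparing fields before and after, and checking viability with a stain suited to pigmented cells, I will send the ratio of living, retained biomass.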